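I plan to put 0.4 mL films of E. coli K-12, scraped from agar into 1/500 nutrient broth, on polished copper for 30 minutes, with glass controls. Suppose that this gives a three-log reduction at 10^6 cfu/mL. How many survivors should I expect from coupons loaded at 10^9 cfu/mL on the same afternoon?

You are raising the demand for an agent while leaving its source in place. More cells can use up a one-off dose, but they may gain little against a supply that keeps coming. Your coupon may keep shedding ions and also kill on contact, although that explanation is untested. Treat it as a fixed quantity of copper and you could predict less than one log of killing, overestimating survivors a hundredfold or more.

Expect about 400,000 survivors, compared with 400 at the lower density. Under your conditions the log reduction can remain nearly unchanged from 10^5 to 10^9 cfu/mL. Contact time and pre-culture matter far more, so keep the 30 minutes and avoid broth cultures, whose cells are tougher.

The evidence is thin and other laboratories' results are mixed. Add an intermediate density, run all three together from at least three independent cultures, and plate dilutions on both sides of the prediction. Accept proportional scaling if the confidence interval for the slope of reduction on log density excludes any change you care about.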